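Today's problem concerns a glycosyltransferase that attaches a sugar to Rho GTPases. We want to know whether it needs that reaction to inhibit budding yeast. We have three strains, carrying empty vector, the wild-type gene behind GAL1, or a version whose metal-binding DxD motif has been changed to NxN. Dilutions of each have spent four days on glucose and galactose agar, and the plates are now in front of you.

The customary approach scores galactose and uses glucose to check loading, which can discard the only informative comparison. Repression is incomplete, and a few enzyme molecules can modify many GTPases, so wild type may already suffer on glucose. Induction raises expression by orders of magnitude, so even NxN may stop growth. Two empty rows therefore don't establish independence from catalysis.

Treat your plates as low and high doses. Use fresh, independent transformants grown in selective glucose, match their densities, and read glucose first against vector. If only wild type struggles, and the mutant protein is made, you have support for catalytic dependence. If both are healthy, turn to galactose. Should both fail there, try intermediate expression. If both fail even on glucose, lower the copy number or weaken the promoter.

The evidence for this pattern is narrow and qualitative, with leak and residual activity inferred. You can check by adding a second active-site mutation and looking for recovery on galactose at similar protein levels. Weaker enzymes may behave conventionally, so always pour both plates.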